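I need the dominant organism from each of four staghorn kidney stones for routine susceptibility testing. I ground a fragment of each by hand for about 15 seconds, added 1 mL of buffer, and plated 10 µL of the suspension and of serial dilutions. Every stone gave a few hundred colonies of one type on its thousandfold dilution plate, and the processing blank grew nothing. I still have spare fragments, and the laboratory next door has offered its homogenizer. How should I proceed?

A few hundred colonies at a thousandfold dilution puts your suspensions in the tens of millions of CFU/mL. That is more than five orders of magnitude above the 100 CFU/mL represented by one colony on an undiluted plate.

The crushing method can decide a result when a stone yields very few organisms, as may happen after antibiotics. Cells trapped in coarse pieces can then make the difference between sparse growth and none, and brief bead beating is preferable. Your stones are all plainly positive, and you already have the organisms you need, so carry on with these plates.

1. Subculture a well-separated representative colony from each stone and confirm purity.
2. Identify it and compare the species with the patient's urine isolate, if there is one.
3. Run your usual susceptibility panel from fresh growth, with the normal controls.
4. Record CFU/mL as colonies × 100 × 1,000, noting that the fragments were ground by hand.

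There is no need to borrow the homogenizer or use up the spare fragments for this question.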